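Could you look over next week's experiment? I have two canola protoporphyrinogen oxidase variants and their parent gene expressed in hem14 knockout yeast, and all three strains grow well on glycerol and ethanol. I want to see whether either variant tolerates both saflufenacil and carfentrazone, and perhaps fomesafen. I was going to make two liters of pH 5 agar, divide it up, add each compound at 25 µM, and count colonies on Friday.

Spend next week on the parent alone, because your recipe could leave all three strains growing. Saflufenacil works better in acid and carfentrazone nearer neutrality, so pH 5 may shortchange both. Doses can also need to exceed the enzyme IC50 by hundreds of times.

Pour pH 3 and pH 6 agar. On both, bracket 500 µM saflufenacil and 100 µM carfentrazone in twofold increments, as these are tentative values. Bring in the variants once each herbicide has conditions that virtually stop the parent. Should fomesafen never stop it, switch to enzyme measurements, because survival would not establish tolerance.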